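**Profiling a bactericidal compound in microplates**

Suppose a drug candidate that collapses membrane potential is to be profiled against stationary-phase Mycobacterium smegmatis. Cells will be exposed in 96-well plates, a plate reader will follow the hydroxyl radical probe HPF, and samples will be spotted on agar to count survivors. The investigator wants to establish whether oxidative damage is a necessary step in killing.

The customary test adds the iron chelator 2,2′-dipyridyl and dismisses radicals if survival does not improve. Its flaw is the assumption that radicals were suppressed. When at least one strain of E. coli is treated with membrane-active SM10 in aerobic rich broth, dipyridyl raises the HPF and DNA break signals and cuts survival by a further tenfold or more. The chelator alone causes no loss of viability, so that control misses the problem. Findings differ among laboratories and agents, and the response of M. smegmatis must be measured directly.

1. Prepare vehicle and drug wells at 0, 250 and 500 µM dipyridyl from three independent cultures. Include dye-free wells, and record both fluorescence and survivors.
2. Reject the chelator test if dipyridyl increases death or does not reduce fluorescence. Otherwise, protection indicates a possible radical contribution. Unaltered killing suggests that radicals are dispensable only if fluorescence falls to the vehicle level.
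3. In every case, compare killing and fluorescence in air and without oxygen, omitting the chelator. Use argon-purged medium in sealed vials, with starters already held anaerobically. Confirm that an obligate aerobe cannot grow in a parallel vial of fresh medium.
4. Because M. smegmatis itself needs oxygen to grow, measure killing against untreated cells held in the same atmosphere, and confirm that those cells remain viable.

The oxygen comparison carries the most weight, since even protection by dipyridyl does not establish a requirement. Oxygen withdrawal also alters metabolism, so diminished killing is merely suggestive. Persistent killing is more informative, although it leaves room for a radical contribution in air. If the candidate still kills while the control aerobe fails to grow and little fluorescence remains, record in its profile that reactive oxygen is not required.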